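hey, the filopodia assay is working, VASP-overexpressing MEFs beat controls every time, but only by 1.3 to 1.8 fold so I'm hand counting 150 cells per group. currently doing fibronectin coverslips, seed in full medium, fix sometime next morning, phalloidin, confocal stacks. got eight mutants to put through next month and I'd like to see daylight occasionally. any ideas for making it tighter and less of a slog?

Try a timed spreading assay, since overnight on fibronectin in serum favors stress fibers and probably shrinks your difference.

- Run one pilot with control and VASP cells, comparing fibronectin (2 µg/ml) with laminin (10 µg/ml). Rest cells in suspension for 30 minutes in serum-free medium with 0.5% BSA, seed sparsely, and fix at 20, 40 and 60 minutes.
- Pick the widest separation and score cells blind as spiky or not, or batch count with FiloQuant after checking 20 cells by hand.
- Replace stacks with automated single planes at the coverslip, keeping the same resolution.
- If VASP is tagged, sort or gate for matched expression.

Then run the mutants in glass-bottom multiwells on three separate days, each with wild-type VASP and empty vector. With a wider gap, 50 cells per group may do.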